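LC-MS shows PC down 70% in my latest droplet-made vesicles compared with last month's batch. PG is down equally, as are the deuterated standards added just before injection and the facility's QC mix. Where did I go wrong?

Probably nowhere. The deuterated standards and QC mix never went through your prep, so their matching drop points to lost instrument sensitivity.

- Compare PC and PG ratios to their standards across both batches. If those match, your lipid recovery is unchanged.
- Send the facility the QC result. A dirty source or unstable spray is likeliest, followed by under-injection or a changed tune or method. Direct infusion of calibrant will separate an MS fault from an LC one.
- Keep your extracts at −80 °C and reinject once the QC recovers, especially if any peaks are near the quantification limit.

There's no reason to remake the vesicles on this evidence.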